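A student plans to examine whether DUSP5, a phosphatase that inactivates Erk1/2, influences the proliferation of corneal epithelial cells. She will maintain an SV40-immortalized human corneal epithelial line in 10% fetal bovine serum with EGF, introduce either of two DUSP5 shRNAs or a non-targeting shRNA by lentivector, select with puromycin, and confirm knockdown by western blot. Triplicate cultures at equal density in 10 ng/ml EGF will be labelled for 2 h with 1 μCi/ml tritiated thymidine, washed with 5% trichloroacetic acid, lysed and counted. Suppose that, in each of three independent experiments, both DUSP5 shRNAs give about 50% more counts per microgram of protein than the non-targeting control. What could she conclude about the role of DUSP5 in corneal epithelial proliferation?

The first consideration is whether the label lasts through the pulse. At a typical 20 to 80 Ci/mmol, 1 μCi/ml supplies roughly 12 to 50 pmol of thymidine per millilitre. A culture of 100,000 cells, with a third in an eight-hour S phase, needs roughly 50 pmol of thymidine nucleotide in two hours. Those amounts are comparable, but de novo synthesis supplies most of the demand, so usually only a small share of the tracer is consumed. Any depletion would tend to compress the difference. Acid washing removes unincorporated label, and the pulse is too short for cell numbers to change much.

Counts per microgram could also rise through altered thymidine salvage or lower protein content. However, protein per cell would have to fall by a third, or precursor labelling rise by half, with both hairpins. More DNA synthesis is the simpler explanation after removal of an Erk phosphatase. It would correspond roughly to an S-phase fraction moving from 25% to 38%, which is feasible.

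SV40 large T antigen raises a further question because it disables Rb and p53, loosening the control through which Erk promotes S-phase entry. Together with serum and EGF, this could leave little room for further stimulation. Yet that would chiefly hide an effect, and a repeated 50% rise shows that the response is not saturated. To mislead about direction, immortalization would have to reverse the response to extra Erk activity, whereas EGF signalling through Erk is also mitogenic in normal corneal epithelium. All groups share the same background, and two hairpins agreeing against a non-targeting control make vector or off-target effects unlikely.

She can reasonably conclude that DUSP5 restrains DNA synthesis, and most likely proliferation, in this corneal epithelial line under EGF stimulation, with knockdown raising thymidine incorporation about 1.5-fold. Increased Erk activity is the probable, though untested, mechanism, and the size of the effect in primary cells may differ.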